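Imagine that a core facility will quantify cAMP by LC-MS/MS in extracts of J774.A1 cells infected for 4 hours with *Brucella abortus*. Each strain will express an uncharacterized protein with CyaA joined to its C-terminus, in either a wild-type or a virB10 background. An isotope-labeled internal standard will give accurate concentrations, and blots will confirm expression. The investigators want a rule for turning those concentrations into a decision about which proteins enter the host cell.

Every protein here is represented by just one fusion, and that limits what even an exact cAMP concentration can say. The rule follows from how the signal arises.

CyaA needs calmodulin, which the host supplies and the bacterium lacks. Fusion that reaches the host cytosol therefore makes cAMP. For protein p with the reporter at end e, write

C(p,e) = B + S(p,e),

where B is background and S is the contribution of that particular fusion. The internal standard improves the measurement of C, but it cannot tell you what S would be for a different construct.

A single fusion would be a sufficient test if S were always similar at both ends. In these infections it is not. One effector signals efficiently only with C-terminal CyaA, while another with the same kind of domain signals less well that way. The difference might lie in delivery, abundance, degradation or enzyme activity, and the rule does not depend on which.

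Thus S(p,C-terminus) near zero does not imply S(p,N-terminus) near zero, even when the fusion is expressed. Nor can a relative's result stand in for the missing value. Both must be measured.

1. Build both fusions in one backbone, place each in wild type and virB10, and confirm expression by anti-CyaA blot.
2. Process uninfected cells, CyaA alone and a known substrate such as BPE123–CyaA with the samples. Estimate B and its scatter from the negative controls on this instrument.
3. For each end, ask whether wild-type cAMP exceeds background and clearly falls in virB10. Meeting both conditions at either end supports secretion-dependent delivery. Do not average the ends.
4. If both are negative with working controls, check integrity by blot and calmodulin-stimulated activity in bacterial lysate. Repair and retest scarce, clipped or inactive fusions.

Record a lone negative or an unchecked negative pair as inconclusive, and report an intact, active negative pair as "translocation not detected at 4 hours."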